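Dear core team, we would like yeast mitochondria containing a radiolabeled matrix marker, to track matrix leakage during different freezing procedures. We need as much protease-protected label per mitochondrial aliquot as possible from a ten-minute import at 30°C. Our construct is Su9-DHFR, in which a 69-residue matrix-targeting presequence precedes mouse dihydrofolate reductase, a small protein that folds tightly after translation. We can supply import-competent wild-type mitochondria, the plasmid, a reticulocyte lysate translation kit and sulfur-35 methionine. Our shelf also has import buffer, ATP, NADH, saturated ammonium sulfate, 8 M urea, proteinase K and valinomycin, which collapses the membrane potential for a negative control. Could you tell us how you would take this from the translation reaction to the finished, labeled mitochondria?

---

The choice I have to make is whether to add the translation mix directly or first precipitate the precursor with ammonium sulfate and unfold it in urea. DHFR folds tightly, and ten minutes is short, so unfolding could plausibly limit the yield.

Does it with this presequence? From what I know of import, about 50 residues are needed to span both membranes and reach matrix Hsp70. A short presequence leaves folded DHFR waiting outside until it unfolds spontaneously, and urea helps greatly there. With 69 residues, the motor can engage while DHFR is still folded and drive its unfolding. I also know Su9-DHFR as a substrate that imports rapidly from lysate, and nothing here adds a stabilising ligand such as methotrexate.

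Could precipitation still pay by concentrating the label? Perhaps, but the urea would need extensive dilution, giving back much of that gain, and recovery would be incomplete. Could the marker end up stuck in the membrane instead? That is unlikely, since processed DHFR refolds as a soluble matrix protein, which suits a leakage assay. I am fairly confident that direct import is the better route.

I would translate with sulfur-35 methionine for about an hour at 30°C, stop labeling with cold methionine, and spin out ribosomes and aggregates. I would prewarm the mitochondria in import buffer with 2 mM each of ATP and NADH, add fresh lysate to roughly a fifth of the volume, and import for ten minutes at 30°C. A small parallel sample would receive valinomycin beforehand.

Then I would chill both, digest external precursor with about 50 µg/mL proteinase K for fifteen minutes on ice, and stop with PMSF, which we would need to obtain, so that leaked marker is not degraded later. After pelleting and washing in cold isotonic buffer, a gel should show protected, mature-sized DHFR that is essentially absent with valinomycin.

The main batch can then be gently resuspended, divided equally and taken straight into the freezing comparison. The urea and ammonium sulfate can stay on the shelf.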